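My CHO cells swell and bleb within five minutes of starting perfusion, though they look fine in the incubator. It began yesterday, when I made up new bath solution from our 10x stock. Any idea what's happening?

Your new bath is most likely hypotonic because of a dilution error. Swelling within minutes fits water entering the cells, and the timing points to that batch.

Check it on an osmometer, expecting roughly 290 to 310 mOsm/kg for most recipes. If it reads low, remake it with 100 mL of stock per litre, add anything the stock leaves out (often glucose, calcium and magnesium), and check the pH is 7.4. Without an osmometer, perfuse a spare coverslip with a neighbour's working bath for ten minutes, then switch to yours. Swelling only after the switch implicates your batch.

If a careful second dilution also reads low, suspect the stock. Look for crystals, and if it was frozen, thaw and mix it completely, because the salts concentrate at the bottom. If it is a new bottle, or was already used while unmixed, make it afresh.

If the osmolality is right, check the pH and whether the calcium and magnesium went in, since cells can round up and bleb without them. Should the borrowed bath cause swelling too, flush the reservoir and lines, which may hold rinse water or cleaning solution.

Start again with a fresh coverslip, as blebbed cells rarely record well, and run bath through the lines to waste for a few minutes before it reaches the cells.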